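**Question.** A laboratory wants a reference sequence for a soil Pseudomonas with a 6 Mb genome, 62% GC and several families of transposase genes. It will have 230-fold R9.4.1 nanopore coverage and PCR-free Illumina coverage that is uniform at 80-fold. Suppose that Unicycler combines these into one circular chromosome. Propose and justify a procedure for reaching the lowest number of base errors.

**Model answer.** High GC content might suggest gaps in the short-read data, but coverage is stated to be uniform.

The more important point is that two means of correction are available, and they fail in different places. When such methods are used in series, the value of the first depends on what it leaves for the second. It may greatly increase the number of faults and still improve the product, if it replaces faults the second cannot mend with ones it can. Choosing each step by its immediate effect would miss this.

Here the short reads are accurate but hard to assign among transposase copies. Long reads distinguish the copies, but introduce homopolymer indels, which short reads readily correct. Rejecting long-read polishing because it degrades the draft could therefore preserve errors in the reference. This probably explains the behaviour of Salmonella assemblies, where medaka raises errors from tens to thousands, yet subsequent NextPolish leaves about six, compared with several dozen when used alone. A benefit in Pseudomonas is plausible but unestablished.

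The laboratory should run medaka once, with the model matching its basecaller, and then NextPolish four times. It should also prepare a control without medaka and compare only the final outputs. If a HiFi reference is available, it should mask unreliable regions, align with MUMmer, and count substitutions and indels separately. Otherwise, it should inspect every disagreement using both read sets, particularly in repeats and homopolymers, and keep the assembly they better support.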